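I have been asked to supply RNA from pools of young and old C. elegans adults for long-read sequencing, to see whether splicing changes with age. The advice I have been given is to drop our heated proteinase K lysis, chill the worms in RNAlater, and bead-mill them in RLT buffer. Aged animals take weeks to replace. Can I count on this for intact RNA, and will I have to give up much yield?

Yes, I can count on it. With pooled C. elegans, this procedure gives essentially intact RNA, with an RNA Quality Number (RQN) of about 10, and roughly the same yield as digestion. Heating worms in detergent and proteinase K before shearing gives an RQN of around 5 out of 10. Since the amounts are similar, my concentration readings would never warn me, and I would be trying to read whole splice forms from broken molecules.

The essential change is to leave out the heated digestion. Adding a bead mill after it would gain me nothing, because digested worms give degraded RNA with either a mill or a shredder column. The culprit might be the digestion buffer, heating RNA with magnesium, or the absence of RNAlater. This procedure avoids all three, so I will keep the RNAlater and the chilling along with the milling.

Here is what I will do for each pool.

1. I will precool a 2 mL tube containing one 5 mm stainless steel bead on dry ice, then add the worms in 30 µL of RNAlater.
2. I will leave it on dry ice for 15 minutes, followed by 2 minutes at room temperature.
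3. I will add 600 µL of RLT buffer and run the TissueLyser LT at 50 Hz for 4 minutes.
4. I will centrifuge at 16,873 × g for 3 minutes and combine the supernatant with one volume of 70% ethanol.
5. I will purify the mixture on an RNeasy Mini column and elute in 30 µL of water.

I will record both yield and RQN, since they answer different questions. I am taking the advice for both age groups, and pools that score 8 or better will go on to library preparation.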